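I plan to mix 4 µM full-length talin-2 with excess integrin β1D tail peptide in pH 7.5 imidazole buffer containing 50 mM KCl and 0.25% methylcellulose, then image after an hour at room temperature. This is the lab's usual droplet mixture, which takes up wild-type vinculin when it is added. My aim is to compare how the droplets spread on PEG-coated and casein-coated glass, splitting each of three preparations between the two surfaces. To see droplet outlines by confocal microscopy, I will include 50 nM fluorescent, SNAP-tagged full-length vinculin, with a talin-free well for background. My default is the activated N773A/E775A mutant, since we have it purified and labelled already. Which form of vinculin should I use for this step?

The vinculin only has to light up the droplets without creating a false difference between the surfaces. We know wild-type gets in, so would the mutant? Its substitutions loosen the head–tail interaction, making the talin-binding head more available. I'd expect it to enter at least as readily, and these droplets don't rely on vinculin to form.

The more serious thought is that activated vinculin can hold talin open and change how an assembly behaves, which could affect spreading. But 50 nM against 4 µM is one vinculin per eighty talins, each with around eleven potential binding sites. The ratio inside droplets could be higher, although even if only a tenth of the talin condensed and captured all the vinculin, roughly one percent of those sites would be occupied. There is also no actin or phospholipid for the freed tail to engage, so its main routes to building a network are missing.

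Could it stick to one coating and mimic a spread droplet? Adsorbed tracer would give a signal at the glass that doesn't need talin, which is what your talin-free well is there to reveal, and confocal sections show the droplet body above that plane. Could it coat the glass enough to alter wetting? Both surfaces are passivated, and talin and the peptide greatly outnumber it. Splitting each preparation also means both coatings meet the same droplets with the same tracer.

Activation would matter if you were reading vinculin uptake as evidence that talin had opened, because the mutant lowers the barrier to binding. You're only using it to find an edge, so preparing labelled wild-type would buy you little.

Use the N773A/E775A mutant you already have, at 50 nM as planned.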